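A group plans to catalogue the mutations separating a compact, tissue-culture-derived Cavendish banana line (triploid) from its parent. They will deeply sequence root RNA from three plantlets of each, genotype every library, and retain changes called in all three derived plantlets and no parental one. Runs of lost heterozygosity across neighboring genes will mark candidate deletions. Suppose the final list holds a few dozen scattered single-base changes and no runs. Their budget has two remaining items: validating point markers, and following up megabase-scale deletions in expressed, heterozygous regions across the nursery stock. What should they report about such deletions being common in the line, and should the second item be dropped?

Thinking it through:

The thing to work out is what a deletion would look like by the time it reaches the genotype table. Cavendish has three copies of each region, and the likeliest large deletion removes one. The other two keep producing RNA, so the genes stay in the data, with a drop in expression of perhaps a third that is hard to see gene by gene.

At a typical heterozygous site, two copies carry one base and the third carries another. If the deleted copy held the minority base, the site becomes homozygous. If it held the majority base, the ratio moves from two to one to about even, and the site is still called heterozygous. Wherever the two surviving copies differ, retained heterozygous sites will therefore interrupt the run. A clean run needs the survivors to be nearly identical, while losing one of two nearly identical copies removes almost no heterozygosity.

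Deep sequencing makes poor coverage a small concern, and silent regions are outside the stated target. But must a common deletion show in all three plantlets? Tissue culture can propagate several cell lineages, so plantlets may carry different deletions or be chimeras whose intact cells supply the missing allele. One such plantlet vetoes the whole region. Even if four fifths of the stock showed a deletion, three random plants would all show it only about half the time. Dropping the follow-up could mean overlooking the line's predominant deletion.

They should report that the prevalence of large deletions is undetermined, and keep the second item. Agreement among all three remains the right filter for point markers.

For deletions, they should compare each plantlet separately with the parent, without pooling, looking for neighboring genes whose allele fractions move toward zero, one or one half. Regions seen in only one plantlet stay on the list. They should then test those candidates by DNA copy number in dozens of nursery plants alongside the parent, sampling leaves as well as roots because a chimera's organs can differ.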